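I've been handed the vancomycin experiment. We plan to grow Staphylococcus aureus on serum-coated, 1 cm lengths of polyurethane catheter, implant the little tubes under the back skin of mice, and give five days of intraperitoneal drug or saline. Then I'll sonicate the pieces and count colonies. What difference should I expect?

My treatment arrives from outside, while part of its target sits in an enclosure. Whenever that happens, whatever goes unreached looks unresponsive. I remember that in fixed rat brain, the vessels most tightly wrapped by astrocytes often stain poorly for a vessel marker, possibly because the antibody can't get in.

My enclosure is the lumen. Nothing flows through it, and host tissue and immune cells will plug it, probably keeping drug out. Sonication will then release the sheltered bacteria and push treated counts toward the controls. So I should expect a shrunken difference, perhaps none, and I could end up calling an active drug useless.

I'll change the preparation. Each piece gets split lengthwise before inoculation, then implanted with its opened lumen facing down against the tissue, in both groups. Before closing, I'll check that none has flipped or overlaps another. I can't predict how much this will gain, so I'll start with a small pilot against saline, using 55 mg/kg twice daily for five days.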